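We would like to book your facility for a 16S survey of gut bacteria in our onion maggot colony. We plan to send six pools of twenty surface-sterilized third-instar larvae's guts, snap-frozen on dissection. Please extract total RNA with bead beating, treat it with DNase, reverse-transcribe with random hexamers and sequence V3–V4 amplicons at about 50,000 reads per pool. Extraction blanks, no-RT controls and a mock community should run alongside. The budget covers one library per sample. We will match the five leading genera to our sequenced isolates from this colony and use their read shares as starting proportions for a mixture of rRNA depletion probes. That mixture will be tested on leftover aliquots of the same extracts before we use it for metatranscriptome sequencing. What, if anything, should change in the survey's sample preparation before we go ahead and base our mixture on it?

Your probes will have to remove rRNA molecules, so what I want from this survey is each genus's share of the rRNA in the extract. A DNA survey could mislead because gene copies do not track ribosome content. You are sequencing randomly primed cDNA, however, so a ribosome-rich genus will count for more, just as it will demand more probe.

I would next worry about the community changing during handling or tough cells escaping lysis. Snap-freezing and bead beating address those risks, and any cells that remain unbroken contribute RNA to neither the survey nor the depletion test, since both use the same extracts. DNase and the no-RT controls cover genomic carryover, while the blanks should expose reagent contaminants. About 50,000 reads is ample for five leading genera, and six pools tell me more about their variability than repeat libraries would.

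The read shares will still be approximate, because reverse transcription and V3–V4 primers favour some templates. The mock community should reveal gross amplification bias, and you only need starting proportions. A genus name would also be too coarse for designing probes, but your sequenced isolates supply the actual targets, including 23S. I expect 16S shares to be a reasonable guide to 23S shares because the two occur together in ribosomes.

The amplicons will not measure how much larval rRNA is present, which could be a great deal in whole guts. That bears on what the final depletion must cover, but it does not undermine the proportions among bacteria. Your test on leftover aliquots is the right place to see what remains, whether it comes from the host or from a bacterium the primers missed.

I am fairly confident that this preparation measures what you need, and I would change nothing in it. Go ahead with the six pools as described.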